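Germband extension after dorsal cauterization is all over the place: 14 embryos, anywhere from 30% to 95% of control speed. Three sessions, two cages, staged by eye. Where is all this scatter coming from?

My best bet is that the burns differ in how well they anchor the tissue. A firm anchor blocks the posterior midgut, while a partial one lets it slip past at nearly control speed. In order of likelihood, I'd check these:

1. The anchor varies in strength or position. A burn focused just 2 to 5 µm below the tissue surface tends to hold at first and then let go, so different release times could give different average speeds. Track each burn against the vitelline membrane through the whole movie, and note its width and distance from the posterior pole. If the fast embryos have sliding, short or more anterior burns, standardize placement and focus where the cells meet the membrane, refocusing along each line as the egg curves.
2. You are comparing different stages. Extension slows markedly after roughly 30 minutes, and a late burn misses the early pull. Align the movies to cephalic furrow onset, remeasure over the same 20 minutes, and burn at the end of cellularization in future.
3. The sessions differ in temperature, laser output or compression. Normalize to same-day controls, log temperature and power at the objective, and use coverslip spacers.

The quickest test is to plot speed against burn slippage for all 14, colored by session. A trend implicates anchoring, while clusters implicate the day. If controls scatter just as widely, suspect staging or the measurement. The cages are unlikely to matter unless their genotypes differ.

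If nothing stands out, run one session with a control beside each burned embryo, scoring anchors before you measure speed.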